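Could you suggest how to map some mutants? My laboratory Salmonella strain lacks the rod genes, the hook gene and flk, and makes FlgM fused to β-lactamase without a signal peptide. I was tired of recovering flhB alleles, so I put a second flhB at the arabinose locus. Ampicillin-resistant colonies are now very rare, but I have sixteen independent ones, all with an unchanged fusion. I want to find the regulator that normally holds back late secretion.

The usual move is to sequence candidate switch regulators, but ampicillin rewards any route to the periplasm. With recessive flhB alleles masked, about half your isolates could be secY (prl) mutants, which pass the unchanged fusion through Sec.

Delete fliP in each isolate first. If resistance persists, sequence secY. If it disappears, sequence fliQ, fliP and fliR in the original isolate, and separately delete fliK, which should make a pore mutant sensitive. Partly defective pores probably slow FliK enough to trigger switching with nothing to measure, so you may have no new regulator.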